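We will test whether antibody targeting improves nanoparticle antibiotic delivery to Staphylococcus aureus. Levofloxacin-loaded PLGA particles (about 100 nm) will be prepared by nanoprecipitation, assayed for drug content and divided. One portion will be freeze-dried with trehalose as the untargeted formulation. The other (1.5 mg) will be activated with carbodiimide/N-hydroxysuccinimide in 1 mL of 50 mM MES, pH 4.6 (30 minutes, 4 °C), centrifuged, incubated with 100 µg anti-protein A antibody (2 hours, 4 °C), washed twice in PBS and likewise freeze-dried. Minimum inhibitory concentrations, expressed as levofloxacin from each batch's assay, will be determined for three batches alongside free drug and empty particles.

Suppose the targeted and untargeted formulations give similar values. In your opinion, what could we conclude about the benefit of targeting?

Similar values would not show that targeting lacks benefit, because the targeted particles probably contain less levofloxacin than assumed.

Drug content is measured before the batch is divided, but only the targeted portion then undergoes 2.5 hours in aqueous buffers plus washing. Levofloxacin is small and water-soluble, especially at pH 4.6, and 100 nm PLGA particles typically release such drugs in an early burst. Cooling slows this, but substantial loss is likely. That would inflate the targeted formulation's apparent inhibitory concentration and could hide a real advantage: losing half the drug would mask a twofold gain.

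Assay both formulations after freeze-drying, dose by those values, and include identically processed particles bearing an irrelevant antibody.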